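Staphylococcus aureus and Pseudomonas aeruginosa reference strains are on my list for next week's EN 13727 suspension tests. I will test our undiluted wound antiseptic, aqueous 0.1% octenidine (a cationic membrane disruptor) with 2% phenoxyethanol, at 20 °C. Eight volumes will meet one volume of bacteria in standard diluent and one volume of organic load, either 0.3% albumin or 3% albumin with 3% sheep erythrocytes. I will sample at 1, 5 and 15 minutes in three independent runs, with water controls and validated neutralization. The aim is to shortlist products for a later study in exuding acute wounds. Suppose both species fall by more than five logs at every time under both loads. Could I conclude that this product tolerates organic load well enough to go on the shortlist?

A five-log fall could reflect killing that continues after sampling, since octenidine clings to cells and acts at low concentrations. Would that explain success even at one minute? It could with inadequate quenching, but neutralization is validated here. The water controls likewise cover bacteria dying from the diluent or handling, so I can attribute the reduction to the product within the stated time.

Is the organic challenge meaningful after mixing? Eight volumes in ten leave 0.08% octenidine, roughly 1.3 millimolar, with 1.6% phenoxyethanol. The heavier load becomes 0.3% albumin, about 45 micromolar, plus 0.3% erythrocytes. That gives nearly thirty octenidine molecules per albumin, so plenty may remain free, although the red cell membranes will take up some as well. These are the standard dirty conditions, and they challenge a cationic membrane disruptor with both negatively charged protein and competing lipid. Real exudate can contain around ten times more protein, which limits claims about wounds, but that question belongs to the later study.

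Could the counting limit conceal some inhibition? Yes, a fall from eight logs of potential killing to six would read as more than five under both loads. I therefore could not say that organic matter has no effect. Does the shortlist need that claim? It only needs sufficient activity to remain under load, and the result would demonstrate that directly, even at the shortest contact time.

What about testing at 20 °C when wounds are warmer? Warming generally speeds diffusion and makes membranes more fluid, so room temperature is unlikely to flatter this product. Agreement across three independent runs and two species with very different envelopes also makes a lucky pass implausible.

Yes, I would be confident in shortlisting the product on that result. It would have retained strong, rapid bactericidal activity under both standard organic loads, which is appropriate evidence for choosing candidates to examine in exuding acute wounds. Run the tests next week as planned.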